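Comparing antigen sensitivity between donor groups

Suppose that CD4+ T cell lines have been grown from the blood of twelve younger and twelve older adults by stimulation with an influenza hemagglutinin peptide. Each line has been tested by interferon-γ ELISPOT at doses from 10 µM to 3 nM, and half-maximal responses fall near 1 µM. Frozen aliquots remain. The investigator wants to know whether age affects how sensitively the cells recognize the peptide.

A line contains many clones, and its half-maximal concentration (EC50) mainly describes the majority. If a tenth of the responders have a midpoint of 1 nM and the rest 1 µM, the EC50 is still about 0.8 µM. The sensitive cells show instead as a low-dose tail, which a short series truncates and a single sigmoid smooths away.

Retest lines matched for expansion and specific-cell frequency, continuing through 1, 0.1 and 0.01 nM. Plate about 30,000 cells per well in duplicate, with several no-peptide wells. Define the endpoint beforehand as the lowest dose giving raw counts at least twice background and about five excess spots, with the preceding doses also positive. Compare endpoints by Mann–Whitney test, tying lines still positive at the bottom, and report EC50 second.

Doubling the response can by itself halve the endpoint. Therefore confirm that backgrounds are similar and that tails survive dividing each curve by its top response. Evidence for this readout is limited, and some antigens may show no tail, so inspect the raw curves and repeat several titrations.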